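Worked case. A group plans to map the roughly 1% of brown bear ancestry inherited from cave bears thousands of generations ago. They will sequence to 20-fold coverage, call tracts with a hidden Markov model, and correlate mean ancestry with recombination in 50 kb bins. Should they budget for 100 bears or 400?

Before counting animals, notice that the bins differ in a property that affects the reading itself. Such an error recurs in every replicate and survives averaging. A microscope that senses height with a hovering pipette reads strongly charged surfaces too low, and averaging scans at opposite voltages leaves the error in place.

For the bears, that property is tract length. Long tracts, which persist where recombination is low, are easier to call, while a tract missed in every carrier stays missing however many are sequenced. Four hundred bears might simply give a more precise, falsely negative correlation, suggesting that cave bear ancestry was favoured.

This is a suspicion drawn from Neanderthal maps. These agree poorly between callers at tens to hundreds of kilobases and well only above several megabases. Some callers and thresholds give negative fine-scale correlations, probably through uneven detection. The group should therefore sequence the first 100 and run several callers, with mean posteriors and more than one threshold. They should split the maps by scale with Haar wavelets, find where they agree, and jackknife the recombination correlation over chromosomes. More bears are worth considering only for scales where the versions agree.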